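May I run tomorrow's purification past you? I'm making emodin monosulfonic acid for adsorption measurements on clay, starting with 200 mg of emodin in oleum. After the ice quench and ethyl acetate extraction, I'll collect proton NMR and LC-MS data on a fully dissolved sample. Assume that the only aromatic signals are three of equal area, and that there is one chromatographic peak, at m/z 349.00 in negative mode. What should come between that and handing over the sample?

Purify it directly on silica, eluting with 10:1 ethyl acetate/ethanol. A single set of three aromatic protons and one peak at that mass would mean your crude already consists of a monosulfonic acid, whose calculated [M−H]⁻ is 349.0024.

An intermediate step is useful when emodin and oleum give a crude that also contains di- and trisulfonated products. Those lose their surplus sulfonic acid groups during about three hours of stirring in acetonitrile/hexane at room temperature, so separating them at once discards future product. The sample you describe has no such compounds to convert. You therefore need neither the stir nor another crude spectrum.

Collect the product fractions, evaporate them, dry the solid to constant weight and calculate the yield. Then obtain the normal characterization, including carbon and two-dimensional NMR to establish where the sulfonic acid group sits. Send those spectra along with the material for the clay measurements. Have the silica and eluent ready in the morning, and load the column as soon as you have read the data.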